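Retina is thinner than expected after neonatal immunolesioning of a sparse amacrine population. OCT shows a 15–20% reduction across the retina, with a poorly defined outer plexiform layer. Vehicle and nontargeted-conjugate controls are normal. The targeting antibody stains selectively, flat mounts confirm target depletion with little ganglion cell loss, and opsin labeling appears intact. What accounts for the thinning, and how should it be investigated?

The likeliest explanation is collateral cell loss, with horizontal cells the first suspect. They can be severely depleted while most ganglion cells survive and photoreceptor staining looks normal. Removing a sparse amacrine population should not cost 15 to 20% of retinal thickness, whereas early horizontal cell loss disrupts the outer plexiform layer and can cause secondary photoreceptor loss. The normal conjugate control points to antibody-directed uptake, perhaps through transient neonatal expression that mature staining would miss.

Next come bipolar or photoreceptor loss, which intact opsin labeling does not exclude. A developmental consequence of losing the amacrines themselves is less likely.

Segment the existing OCT by layer, then count horizontal cells in flat mounts at matched eccentricities, using calbindin or a marker suited to the species. Confirm any loss with a second marker, since reduced expression can mimic death. Different conjugates may hit different cells, so survey every layer on vertical sections: count photoreceptor rows and other amacrines, and stain for CtBP2, PKCα and Chx10. Missing horizontal cells with displaced ribbons and sprouting bipolar dendrites would support the first explanation. Check eye size too, since enlargement can thin a retina.

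To establish the order of events, test the targeting antibody at the injection age and look for dying cells, with cell markers, one to three days after dosing. If another population is hit directly, inject later, lower the dose, or change to another antigen or genetic ablation. Until then, avoid attributing functional changes to the amacrines alone.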